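**Approving a host line**

Thin tubules can carry fluorescent cargo out of the Golgi, the cell's dispatch centre, even when the sorting factor AP-1 is missing. The cargo apparently leaves unsorted, but at normal speed, so timing its exit reveals no defect. Any measurement of an outcome alone can miss a change in how it comes about.

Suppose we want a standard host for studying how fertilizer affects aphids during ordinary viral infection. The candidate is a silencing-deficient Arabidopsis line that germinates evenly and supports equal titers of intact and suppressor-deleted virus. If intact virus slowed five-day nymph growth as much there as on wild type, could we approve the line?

Growth, like exit speed, doesn't identify its route, so a substitute would pass unnoticed. Intact virus can deter feeding on wild type yet apparently make silencing-deficient plants toxic. We might spend the project studying the wrong defence. That evidence covers one ecotype and aphid clone, but it means matching growth cannot validate our line.

1. Set up mock, intact and deletion treatments in both genotypes, and verify titers.
2. Weigh at least 24 day-old nymphs per treatment before and after five days.
3. Move them to healthy wild type, and compare growth with transferred mocks from the same genotype.
4. Record feeding electrically for 12 hours from about 15 separate adults per treatment.
5. Score reduced ingestion with recovery as deterrence, and undiminished ingestion without recovery as toxicity. Approve only combinations that reproduce the mechanism of intact virus on wild type.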